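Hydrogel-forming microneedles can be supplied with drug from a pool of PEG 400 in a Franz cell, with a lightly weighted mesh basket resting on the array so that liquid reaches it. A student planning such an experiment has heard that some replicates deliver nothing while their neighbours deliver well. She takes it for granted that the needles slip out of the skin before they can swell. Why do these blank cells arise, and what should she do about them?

In the blank cells, the needles are displaced and unswollen, and PEG 400 alone carries little drug across skin. Early escape is the most plausible account, but the same appearance could follow poor insertion. A rigid open grid, clamped beneath the donor chamber over a 0.5 mm spacer ring, keeps most arrays seated, though other restraints might do equally well. She should run several cells each way, inserting identically, and check for embedded needles on dismantling. If the basket loses arrays and the grid holds more reliably, she should switch.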